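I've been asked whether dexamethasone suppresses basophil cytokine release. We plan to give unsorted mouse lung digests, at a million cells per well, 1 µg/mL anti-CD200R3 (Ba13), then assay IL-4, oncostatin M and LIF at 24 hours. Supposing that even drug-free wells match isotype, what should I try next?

I'd be judging a triggered response from one late look, and anything that rises and subsides beforehand goes unseen. Trypsin boosts sodium current in kidney tubules within minutes, but the current then sags, probably as channels are degraded, so waiting understates activation.

Here LIF is the one known to subside, leaving my drug nothing to suppress. Timing wouldn't explain flat IL-4, though, since that persists.

Ba13 itself can fail to induce all three in these digests, although the basophils express its target's transcript. Nobody knows why, and labs disagree, so I'll check it beside 1 µg/mL anti-FcεRIα (MAR-1), unprimed, with isotype and unstimulated wells. I'll collect at three hours, when background is lower, and require IL-4 above isotype before adding dexamethasone.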